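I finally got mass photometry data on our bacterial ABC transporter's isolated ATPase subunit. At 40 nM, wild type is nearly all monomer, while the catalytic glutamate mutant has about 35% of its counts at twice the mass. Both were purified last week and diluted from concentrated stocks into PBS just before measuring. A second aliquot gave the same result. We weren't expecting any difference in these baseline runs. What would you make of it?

My best bet is that the mutant carried ATP through the purification. These subunits dimerize by sandwiching two ATPs between them. Wild type hydrolyses them and separates, whereas the glutamate mutant can stay trapped as a dimer. Your 35% of counts means roughly half the subunits are dimeric.

The quickest check is a UV spectrum of both stocks against their buffer. Clean protein has an A260/A280 near 0.6, and bound nucleotide raises it. To confirm, heat equal amounts of each at 95 °C for five minutes, spin, and test the supernatants with a luciferase ATP assay or anion exchange, alongside identically treated standards. I'd expect around 0.5 to 1 ATP per mutant subunit and little in wild type.

If so, try stripping it by incubating dilute protein with 5 mM EDTA, dialysing overnight in the cold and collecting the monomer by gel filtration. Release can be slow, and ATP buried in the dimer is protected from enzymes such as apyrase. Include 10% glycerol, since the empty protein may be less stable, and treat wild type identically. Losing the dimer and restoring it with 0.5 to 1 mM ATP and 2 mM magnesium chloride would settle it. If stripping fails, collect the existing monomer fraction and check its nucleotide content.

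If there is no ATP, run SDS-PAGE with and without reductant to look for a disulfide dimer, which 1 mM TCEP should remove. The same gel should reveal a contaminant of twice the mass. If both are excluded, measure an independent prep from 10 to 100 nM to see whether the mutation itself favours association.

For your next run, measure immediately after dilution and again at 10, 30 and 60 minutes, using low-binding tubes. A falling dimer fraction would mean you are catching a slowly dissociating complex, so don't calculate a Kd from the 35%.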